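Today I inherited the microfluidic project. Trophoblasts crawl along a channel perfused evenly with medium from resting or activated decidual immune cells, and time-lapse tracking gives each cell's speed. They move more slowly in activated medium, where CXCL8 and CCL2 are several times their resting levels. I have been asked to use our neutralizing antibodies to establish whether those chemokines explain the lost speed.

Most people would perfuse one saturating dose. But if crawling needs baseline chemokine, I would be swapping an excess for a shortage, and the tracks would stay short even with the right targets. I want to remove just the extra. I'll run twofold dilutions of each antibody and both together, on the chip, in both media, alongside matched isotypes. I'll keep the lowest dose that recovers the resting isotype speed without slowing cells in resting medium. Since that optimum is only inferred, I'll also perfuse resting medium containing graded recombinant chemokines.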